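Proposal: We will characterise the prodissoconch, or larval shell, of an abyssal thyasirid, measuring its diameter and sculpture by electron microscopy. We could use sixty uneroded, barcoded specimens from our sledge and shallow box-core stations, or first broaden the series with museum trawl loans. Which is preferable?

Review: All your stations rely on near-surface collecting, and results with a common weakness can agree while being wrong. A repeated PCR band and its sequence, for instance, can both reflect trace DNA that an isolate doesn't carry. With thyasirids, shallow gear can miss large, differently shaped individuals everywhere, so even ripe specimens may misrepresent the full-grown shell.

For that to matter, however, the character measured must change as the animal grows. The prodissoconch is complete at the start of life, and a large clam carries the same one it had when small. You may well be missing large animals, but their later growth cannot alter this answer. Use the sixty specimens in hand, and report diameter and sculpture as usual.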